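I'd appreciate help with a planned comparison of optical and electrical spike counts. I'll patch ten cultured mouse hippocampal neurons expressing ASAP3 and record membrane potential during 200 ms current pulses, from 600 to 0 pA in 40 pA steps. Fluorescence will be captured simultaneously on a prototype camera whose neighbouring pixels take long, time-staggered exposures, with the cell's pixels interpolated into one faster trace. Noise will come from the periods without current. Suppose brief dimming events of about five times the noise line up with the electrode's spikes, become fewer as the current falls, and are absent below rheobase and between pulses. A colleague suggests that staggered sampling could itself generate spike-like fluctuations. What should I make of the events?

The natural reading is that these are action potentials. ASAP3 dims on depolarisation, so the sign is right, and events of five times the noise should rarely arise by chance.

Your colleague's mechanism is possible in principle, because interleaving pixels that differ in brightness or gain can put fast ripples into a reconstructed trace. Those ripples would follow the camera's exposure cycle, however, and would continue between pulses and below rheobase. If the reconstruction were instead ringing in response to the current step, you would see events at pulse edges, including those of subthreshold steps. Your events do neither. They coincide with individual spikes measured independently by the electrode and disappear when firing stops, and the sampling schedule has no way of tracking when a neuron fires. Long exposures and interpolation can broaden and shrink a real spike, but they cannot create that correspondence.

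The natural reading holds. Treat the events as optically detected action potentials, and go ahead with comparing their counts against the electrode's at each current step.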